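A fluorescent tag, snipped from its carrier protein, tells yeast biologists that a piece of internal membrane has been recycled. The chemical DTT provokes this recycling but probably obstructs the snipping too, making a powerful trigger seem modest. An experiment can interfere with its own means of detection.

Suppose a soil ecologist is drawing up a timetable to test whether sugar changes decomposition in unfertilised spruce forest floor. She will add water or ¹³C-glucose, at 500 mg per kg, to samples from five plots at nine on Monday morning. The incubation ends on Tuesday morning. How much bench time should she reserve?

Two quick gas samplings might seem enough. But respiration is her snipping step, the one that makes breakdown visible, and sugar-fed microbes probably respire less of what they break down. That convenient schedule could deliver a false slowdown, with no way to recover the missing measurements.

Because glucose can cut native CO₂ release while lifting gross nitrogen mineralisation severalfold, she must schedule both assays together. Thirty extra jars need their treatments plus ¹⁵N-ammonium, at 3 mg N per kg. Ten are extracted immediately, ten at one o'clock and ten at nine on Tuesday, each batch shaking for an hour. Trapping the ammonium to measure its isotope dilution takes about three more days. She should reserve the week, and withhold judgement on decomposition until she can compare the two fluxes.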